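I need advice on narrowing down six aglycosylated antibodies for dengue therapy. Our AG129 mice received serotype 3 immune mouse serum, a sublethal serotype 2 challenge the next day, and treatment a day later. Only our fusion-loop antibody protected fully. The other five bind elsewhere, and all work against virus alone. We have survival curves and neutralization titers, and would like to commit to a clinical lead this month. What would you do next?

Retest all six against human serum before committing. Treatment probably involves competition with the enhancing antibodies, and mice make a different repertoire from people, so your five failures may include useful drugs.

Obtain convalescent sera from at least two donors whose single infection was not serotype 2. Find each serum's peak enhancing dilution on K562 cells. Incubate virus with it for 30–45 minutes, then equally long with candidate, diluted twofold from 2,000 ng/mL. Add cells and run flow cytometry at 48 hours. Divide the percentage infected by the serum-only percentage. Below roughly 0.5 at 1,000 ng/mL is encouraging, and guides you better across epitopes than neutralization titers, but cannot justify elimination alone.

Pilot each serum's dose in mice, then repeat your schedule. Include nonimmune human serum and known-protector groups, which should survive, and a nonbinding aglycosylated control group, which should reach humane endpoints. Eliminate on these outcomes, keeping the mouse-serum results for ranking.

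Supporting evidence is sparse, and human serum may just be more forgiving, so check whether your donors agree.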